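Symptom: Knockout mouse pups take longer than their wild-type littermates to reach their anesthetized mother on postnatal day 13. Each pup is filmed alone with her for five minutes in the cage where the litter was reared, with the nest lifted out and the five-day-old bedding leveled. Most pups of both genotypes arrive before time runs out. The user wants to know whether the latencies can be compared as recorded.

Check: Look at what covered the floor. On entirely clean bedding, most pups this age may freeze even with their mother present, so long latencies can reflect fear of a strange place. That calls for mixing in some soiled home bedding. These pups, however, were tested on their own used bedding, and the whole floor already smelled familiar.

Action: Keep the setup and analyze as usual. Compare latencies between genotypes, treating pups that never arrived as censored at 300 seconds and accounting for litter. Report immobility as a separate measure.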